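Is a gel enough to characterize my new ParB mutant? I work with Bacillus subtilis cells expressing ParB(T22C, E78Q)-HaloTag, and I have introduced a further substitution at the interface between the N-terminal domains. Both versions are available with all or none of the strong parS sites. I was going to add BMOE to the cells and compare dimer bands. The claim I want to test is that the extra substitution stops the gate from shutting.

The usual approach is to compare dimer fractions, and its flaw appears when those fractions are read as chromosome loading. Hydrolysis-proficient ParB barely cross-links at T22C in cells despite being concentrated at parS, whereas E78Q closes largely without parS. A claim about loading would need ChIP.

Your claim, however, concerns whether the gate shuts, which is what this chemistry reports. A closed clamp counts toward your answer whether or not it is on DNA, and E78Q gives you a strong starting signal. Go ahead with the gel.

1. Grow the parent and the new mutant under matching conditions. Start with the versions carrying all parS sites, and confirm that both make similar amounts of full-length protein.
2. Chill the cells and treat them with 0.5 mM BMOE for 15 minutes on ice. Keep an untreated portion to identify bands that do not depend on the reagent.
3. Quench, label the HaloTag and separate the proteins by SDS-PAGE.
4. Divide the signal in all dimer bands by the total ParB signal in that lane. Count any internally cross-linked protein as monomer.
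5. Run matching strains carrying the C-terminal reporter E279C. If they cross-link normally, a missing T22C dimer is unlikely to reflect failed chemistry.
6. Because your substitution might disturb the geometry around residue 22, confirm the result with the R105C/H133C pair. Open ParB gives a faster intramolecular band, and closed ParB gives slower dimers.
7. Repeat with independent cultures, including the strains without strong parS sites. Expect the parent's dimer to fall only mildly in that background.

If the substitution lowers the T22C dimer and shifts the second reporter toward the open band while E279C is unaffected, you have good evidence that it impairs closure in the E78Q background. That conclusion needs no measurement of chromosome occupancy.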